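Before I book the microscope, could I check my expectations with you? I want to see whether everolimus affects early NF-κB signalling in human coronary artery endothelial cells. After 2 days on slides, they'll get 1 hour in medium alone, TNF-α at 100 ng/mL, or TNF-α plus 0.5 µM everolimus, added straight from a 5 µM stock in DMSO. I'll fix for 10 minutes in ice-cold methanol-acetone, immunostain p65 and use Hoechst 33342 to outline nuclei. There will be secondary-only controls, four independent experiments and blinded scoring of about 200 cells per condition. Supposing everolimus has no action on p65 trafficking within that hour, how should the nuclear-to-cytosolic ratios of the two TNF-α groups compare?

I'll start with what each well receives. TNF-α at 100 ng/mL should drive p65 strongly into endothelial nuclei, with accumulation still evident at an hour. If an inactive drug were the only difference, the two stimulated groups would match.

But going from a 5 µM stock to 0.5 µM is only a tenfold dilution, so the everolimus wells will contain 10% DMSO, while the TNF-α wells have none. That is about 1.4 M, and a hundred times the usual 0.1%. Could the cells ignore it for an hour? I doubt it. DMSO can dampen NF-κB activation at a few percent, and at 10% I also expect osmotic stress, altered membranes, cell retraction and perhaps detachment. That can both reduce real translocation and distort the cytoplasmic region used for the ratio. Secondary-only controls and blinded scoring would not separate any of this from a drug effect.

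I also wonder whether methanol-acetone could extract some soluble p65. It might shift the absolute ratios, but it is a workable fixative for this stain and is common to all groups, so I wouldn't expect it to create a difference by itself.

So I don't expect the two groups to match, even if everolimus does nothing. Most likely the everolimus group will show a lower nuclear-to-cytosolic ratio, falsely suggesting inhibition, although cell rounding could make the size and even the direction erratic. Before booking, I'd make a stock of at least 500 µM, dilute it 1:1000 or more, and put the same final DMSO concentration, at most 0.1%, in every group. Simply matching the vehicle at 10% would only compare injured cells. With that change, the two TNF-α groups should have similar ratios, both well above medium alone.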